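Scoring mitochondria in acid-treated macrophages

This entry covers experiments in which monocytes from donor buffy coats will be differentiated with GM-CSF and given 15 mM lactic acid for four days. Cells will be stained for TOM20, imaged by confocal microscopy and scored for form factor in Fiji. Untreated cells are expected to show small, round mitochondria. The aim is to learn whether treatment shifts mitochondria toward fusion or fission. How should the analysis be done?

1. Score the untreated cells first, using perimeter²/(4π × area). A circle gives the minimum of 1. If controls are near that value, a rise tells you only that objects are less circular, because elongation, buds and unresolved clusters all increase it. Calling every rise fusion could reverse the true answer.

2. Measure object length and area in the same images, and compare them with day 4 controls. This step and the next matter most. A rod with a length three times its width and a circle touching a quarter-diameter bud both score about 1.5, so you need information that the score leaves out.

3. Have a colleague code the files, then inspect the high scorers in the raw images. Coding keeps your expectations out of the judgment. Longer, smooth tubules point toward elongation. Small budded shapes or dumbbells surrounded by smaller fragments point toward fission.

4. Repeat the segmentation at slightly higher and lower thresholds. A clump that separates suggests neighbors merged by the optics. Look back at the raw object, since narrow bud necks can separate too.

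5. Keep every comparison within one day. In these macrophages, acidic lactic acid treatment can give smaller electron microscopy profiles early and a higher confocal form factor later. That might reflect budding during fission, or fragmentation followed by real elongation, and measurements from different days cannot tell you which.

6. If the images leave the question open, try live imaging or electron microscopy on day 4 cells. For micrographs, record each profile's maximum Feret diameter, its longest edge-to-edge distance, and compare both means and distributions. A shift downward fits fragmentation, though thinner tubules or loss of large mitochondria can also produce it.

7. Write up a higher score as "mitochondria became less circular." Add that the data favor elongation or fragmentation when the day 4 sizes and raw shapes both back that reading.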